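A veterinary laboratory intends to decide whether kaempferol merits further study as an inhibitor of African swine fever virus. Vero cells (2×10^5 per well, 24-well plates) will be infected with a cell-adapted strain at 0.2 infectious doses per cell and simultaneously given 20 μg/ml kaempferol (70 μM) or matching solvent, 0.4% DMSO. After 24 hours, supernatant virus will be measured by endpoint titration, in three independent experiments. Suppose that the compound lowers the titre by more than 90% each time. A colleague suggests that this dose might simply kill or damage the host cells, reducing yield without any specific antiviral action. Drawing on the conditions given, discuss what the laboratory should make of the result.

Endpoint titration responds to infectious virus in the supernatant, so it falls whether a compound blocks replication or disables the producing cells. If kaempferol had no antiviral action and was tolerated, titres would match the solvent control, which already accounts for the 0.4% DMSO.

The colleague's explanation requires the cells to lose more than nine tenths of their productive capacity within one day. That would generally mean extensive death or severe metabolic shutdown. Kaempferol can slow proliferation at tens of micromolar, but Vero cells are fairly robust, and 70 μM for 24 hours is more likely to have mild effects. At this seeding density, there is also limited growth to lose. Even a rough allowance of 20–30% fewer functioning cells would explain only 0.1–0.15 log of a fall exceeding one log. Subtler effects on host pathways could contribute, but those may constitute an antiviral mechanism.

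Compound carried into the titration could also suppress the readout. However, a thousandfold dilution leaves only 70 nM, and endpoints will probably lie around that dilution or beyond. Residual inoculum would raise the titre floor in both arms and tend to understate inhibition.

The laboratory should read the repeated reduction as probable antiviral activity in Vero cells and take kaempferol forward. Toxicity is unlikely to explain an effect this large. The next stage should pair a dose-response curve with viability measurements in uninfected cells to quantify selectivity, then test a field strain in porcine macrophages.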